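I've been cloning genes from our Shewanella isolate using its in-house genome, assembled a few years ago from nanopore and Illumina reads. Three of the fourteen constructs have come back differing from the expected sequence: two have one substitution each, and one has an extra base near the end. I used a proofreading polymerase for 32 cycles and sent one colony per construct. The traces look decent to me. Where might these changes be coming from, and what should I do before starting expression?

My first suspect is the genome sequence, especially for the extra base, since older nanopore assemblies often retain homopolymer errors. PCR could well explain the substitutions after 32 cycles, and any change within a primer is probably a synthesis error.

Check primer positions first, then inspect the original Illumina reads at all three sites. If they agree with your clone, the assembly is wrong and the clone is fine. If unclear, sequence two more colonies or a fresh genomic PCR product. Changes confined to one colony are cloning artefacts, so take a correct sibling or repeat with about 25 cycles.

Start expressing the eleven matching constructs now. Even if the extra base is genuine, recheck the stop codon and the frame of any tag.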